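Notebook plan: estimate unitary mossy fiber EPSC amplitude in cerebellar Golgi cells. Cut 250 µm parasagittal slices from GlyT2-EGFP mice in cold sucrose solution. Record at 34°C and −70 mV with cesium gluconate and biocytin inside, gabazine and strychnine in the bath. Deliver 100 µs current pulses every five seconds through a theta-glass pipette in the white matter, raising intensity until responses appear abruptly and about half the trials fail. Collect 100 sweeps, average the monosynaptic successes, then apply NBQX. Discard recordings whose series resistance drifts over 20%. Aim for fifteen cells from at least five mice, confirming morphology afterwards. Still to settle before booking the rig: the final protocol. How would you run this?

The current you measure will include anything the white matter stimulus drives onto the cell, so the main question is whether something else could pass for a single mossy fiber. Purkinje axons will be recruited, but gabazine and strychnine remove fast inhibition. Mossy fibers also excite granule cells, which can then excite the Golgi cell, especially with inhibition blocked. NBQX cannot separate those routes, but the extra synapse adds delay and jitter, so restricting the average to monosynaptic successes deals with this. Climbing fiber spillover should give slower responses than direct mossy fiber contacts.

Golgi cells are also electrically coupled, so a neighbor's EPSC or spike could appear in your recording. Those signals are filtered through dendrites and gap junctions, and should look smaller and slower, or biphasic, beside a direct EPSC. If no fiber contacted the cell, you would expect these indirect events or only the stimulus artifact, rather than an abruptly appearing, fast, short-latency current. The NBQX trace will expose any contribution from the artifact or direct electrical activation.

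Half the trials failing does not prove that you have one axon, and near threshold many failures will be failures to excite it. That would undermine an estimate of release probability, but matters much less for the amplitude of successes. Two fibers with similar thresholds remain possible, although focal stimulation and an abrupt onset make that less likely. Five seconds between pulses should leave little short-term depression. Cesium and the series resistance criterion limit clamp problems, while biocytin will distinguish Golgi cells from other EGFP-positive interneurons.

I would run the protocol as written and book the rig. I am fairly confident it will estimate the mean successful EPSC from putative single mossy fibers, with a modest residual risk of occasionally recruiting two.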